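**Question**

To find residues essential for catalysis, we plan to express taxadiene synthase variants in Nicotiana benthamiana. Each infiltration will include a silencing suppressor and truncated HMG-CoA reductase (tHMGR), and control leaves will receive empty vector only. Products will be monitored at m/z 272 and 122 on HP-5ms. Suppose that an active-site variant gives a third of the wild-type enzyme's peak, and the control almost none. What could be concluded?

**Model answer**

The product is recognised only by properties that other molecules may possess. When two species coincide on a measurement, observers tend to report the one they anticipated. Thus a protein hexamer can elute from a sizing column like a tetramer, and pass as one until its mass is measured independently.

Here the anticipated species is taxadiene, but test leaves differ from controls in their booster as well. A dead variant could seem partly active, and an essential residue dispensable.

Residual activity therefore cannot be inferred. HMGR, especially tHMGR, increases a host compound that nearly coelutes with taxadiene and also gives m/z 272, 257, 122 and 107. Express tHMGR without any synthase, and compare full spectra across the peak, looking for the host compound's additional ions at 218, 203, 175 and 147. Call the variant active only if it gives a resolved peak that matches taxadiene's spectrum and is missing from the booster-only leaves.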